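A brightly coloured distractor slows visual search less when it appears in its usual place. That saving is scored as learning, but easily distracted people have more time to save. Unless distraction is measured separately, they can seem the better learners.

The general danger is that a score rewards a trait that nobody meant to measure. It can arise when choosing controls.

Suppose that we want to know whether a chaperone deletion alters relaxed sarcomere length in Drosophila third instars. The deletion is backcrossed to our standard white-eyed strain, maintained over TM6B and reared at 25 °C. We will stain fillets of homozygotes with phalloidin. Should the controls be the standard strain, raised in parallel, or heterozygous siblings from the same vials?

One choice brings along an extra difference that acts on the readout, and its effect would be booked to the deletion. Body form is our equivalent of distractibility. The siblings carry Tubby on TM6B, which shortens sarcomeres, so normal mutants could look long and affected ones normal. Ordinary size variation can also matter, as sarcomeres lengthen with growth. Whereas distractibility is handled by adjustment, Tubby is best removed altogether.

1. Use the standard strain, picking larvae close to the mutants in size.
2. Pin consistently, and record both sarcomere and fibre length in VL3.
3. Plot one against the other in a pilot, because these effects have not been consistent across laboratories.
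4. Fix a window that both genotypes occupy, such as 400–500 µm, and compare larval means within it, reporting exclusions.
5. Assay crawling before assigning the chaperone a direct role, since less contraction can mean longer sarcomeres.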